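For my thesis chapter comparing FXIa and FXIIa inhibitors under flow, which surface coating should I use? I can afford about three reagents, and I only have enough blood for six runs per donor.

Use fibrillar type I collagen as the base, with kaolin on one surface and low tissue factor on another. Kaolin shows whether both inhibitors block contact-driven clotting, while tissue factor gives the best chance of separating them, because thrombin can activate FXI without FXIIa. Treat it as a test surface for both, though. In short runs at arterial shear, fibrin on immobilised tissue factor can remain partly FXIIa-dependent, so an effect there need not be off-target. This varies between setups and may not apply at the lower shear below, so check it in your pilot.

1. Coat a strip with Horm-type collagen at 100 µg/mL for an hour in a humid box, then rinse.
2. Overlay with either kaolin suspension or relipidated tissue factor for 30 minutes, rinse, and block with 1% BSA.
3. Run vehicle, FXIa inhibitor and FXIIa inhibitor on each surface, using near-saturating concentrations and rotating the order between donors.
4. Perfuse citrated blood, recalcified just before entry, at 100 to 300 s⁻¹ for 10 to 15 minutes, measuring fibrin onset and accumulation.

Spend a pilot donation or two titrating tissue factor with and without FXIIa blocked, starting with tenfold dilutions. Choose the lowest coating that gives reproducible fibrin with vehicle, since too much bypasses both targets. Keep the same lot throughout, and leave corn trypsin inhibitor out of the collection tubes because it inhibits FXIIa.

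If kaolin washes off or coats unevenly, plain collagen is a slower contact-dependent surface, though in short arterial runs it may leave too little fibrin to inhibit. If your chapter is mainly about potency, use collagen with kaolin alone and spend the six runs on a dose response, one inhibitor per donation.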